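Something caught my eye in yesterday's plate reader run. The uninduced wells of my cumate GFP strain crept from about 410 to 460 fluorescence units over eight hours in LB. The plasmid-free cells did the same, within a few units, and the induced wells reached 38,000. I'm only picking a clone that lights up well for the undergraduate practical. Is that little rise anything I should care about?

No, you can ignore it. The plasmid-free cells rose by the same amount, so the extra 50 units are background, most likely ordinary changes in fluorescence from the growing cells and the LB. Your clone shows no detectable leak at these settings, and its induced signal is about 80 times background, which is plenty for a practical.

Go ahead with this clone and freeze a couple of vials in 15 to 20% glycerol. Streak a fresh selective plate in the week of the class, and use the same cumate concentration and growth conditions as yesterday.

If the students will judge it by eye, try it once under the classroom's blue light and orange filter. Spinning down a millilitre and resuspending in PBS removes the LB glow and makes the contrast much clearer.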